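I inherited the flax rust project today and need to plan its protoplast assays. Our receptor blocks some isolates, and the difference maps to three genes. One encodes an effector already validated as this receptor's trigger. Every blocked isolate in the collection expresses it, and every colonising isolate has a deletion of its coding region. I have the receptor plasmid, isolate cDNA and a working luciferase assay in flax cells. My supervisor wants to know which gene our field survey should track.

Do I need more than receptor and candidate pairs? I would if colonising isolates still expressed an intact trigger. Mapping can then land on a suppressor while the conserved trigger sits unseen elsewhere, and I would have to add each allele to receptor plus trigger and look for rescue.

Here, though, the validated trigger is inside the interval, and its deletion accounts for every colonising isolate. Those isolates have lost what the receptor detects, leaving nothing for a suppressor to explain. The usual pairwise assay is right.

I will clone the trigger and the available alleles of its two neighbours, leaving off signal peptides because our receptor works inside the cell. Each goes into flax protoplasts with and without the receptor. Receptor alone will set the baseline, with its dose lowered if it kills, and neutral plasmid will equalise total DNA. Within each preparation, I will look for a drop in luciferase that requires both receptor and candidate. If only the trigger produces it, I will recommend a presence-or-absence marker for that gene.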